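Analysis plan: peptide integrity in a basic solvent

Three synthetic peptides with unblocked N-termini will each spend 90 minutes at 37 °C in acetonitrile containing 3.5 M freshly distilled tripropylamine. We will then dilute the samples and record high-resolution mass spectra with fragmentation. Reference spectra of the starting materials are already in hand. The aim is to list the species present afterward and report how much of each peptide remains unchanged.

Even distilled tripropylamine can hold enough propionaldehyde to convert peptide N-termini into Schiff bases. Tracking parents alone would overstate integrity, so we will also extract signals 40.031/z higher, where z is the charge, and require shifted b ions with unchanged y ions.

Parallel samples will receive either no base or base pretreated with 8 mol% n-propylamine for 20 minutes at room temperature to trap the aldehyde. Adducts should occur only with untreated base. Because the supporting evidence covers few peptides, we will measure abundance separately for each of ours.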